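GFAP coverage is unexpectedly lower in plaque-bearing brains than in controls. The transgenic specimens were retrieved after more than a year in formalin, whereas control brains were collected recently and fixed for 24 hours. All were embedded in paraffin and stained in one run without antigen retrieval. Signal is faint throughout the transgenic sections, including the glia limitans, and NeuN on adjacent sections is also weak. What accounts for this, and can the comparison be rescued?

The likeliest explanation is epitope masking from prolonged formalin fixation. The glia limitans should stain strongly regardless of genotype, and NeuN is known to be fixation sensitive, so losing both points to a technical problem. The current result says nothing reliable about astrogliosis. You can probably recover much of the staining, but because fixation and genotype are completely confounded, a clean quantitative comparison needs matched tissue.

Start with a retrieval pilot on freshly cut sections from both groups, using charged slides baked for an hour at 60°C to limit detachment. Compare 10 mM citrate at pH 6 with Tris-EDTA at pH 9, each for 20 and 40 minutes at 95 to 98°C, followed by 20 minutes of cooling. The alkaline buffer often recovers more, although it is harder on sections. Incubate the primary overnight at 4°C, use polymer detection and include a no-primary control. If staining remains weak, try a pressure cooker and a polyclonal GFAP antibody, which is less dependent on any one epitope.

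Judge recovery by the glia limitans and white matter astrocytes, rather than by whether you get the expected group difference. Choose the condition where signal plateaus with the tissue intact, then restain both groups together with it. NeuN may stay weak even when GFAP recovers, so don't use it to normalize. Statistical adjustment won't help either, because the groups' fixation times don't overlap.

For a publishable comparison, the best option is new age-matched transgenic and control brains, all fixed for 24 hours. Wild-type brains archived for equally long are the next best choice, and frozen tissue from both groups would allow a GFAP western blot or ELISA. Failing those, compare GFAP near plaques with plaque-free areas within each transgenic section, and present the controls only descriptively. Meanwhile, embed any tissue still in formalin so that the masking doesn't progress.

If hippocampal coverage is still lower with matched fixation, GFAP may be rising near plaques while falling elsewhere. Evidence for this pattern is mixed, so check by size-filtering the same thresholded masks to keep only clusters, then report total and clustered coverage by subregion.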